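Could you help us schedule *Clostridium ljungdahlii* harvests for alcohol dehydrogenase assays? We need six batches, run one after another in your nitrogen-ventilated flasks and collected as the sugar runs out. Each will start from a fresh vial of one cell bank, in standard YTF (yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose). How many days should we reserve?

Drift across successive cultures would normally be the concern, but fresh vials take care of it. What your calendar does assume is that the customary food lets the organism perform normally. An incomplete diet slows growth and alters physiology, and both then get credited to something else. Early-weaned mouse pups separated from their mothers look stunted and stressed on recovery gel but hardly so on moist chow, possibly because the gel undernourishes them.

If YTF is your gel, you would reserve about twelve days of culture time, collect smaller pellets, and take the enzyme activities of deprived cells as typical.

Standard YTF does leave this organism short of iron, although it grows consistently and uses all its fructose. Add 8 mg/L ammonium iron(II) sulfate hexahydrate, giving 20 µM, and expect about OD 2 in a day instead of 1.2 in two. Keep that dose identical throughout, since iron also shifts products from acetate towards ethanol. Reserve six one-day runs plus turnaround, preceded by a supplemented pilot to confirm that, with your ingredient lots, the CO₂ rate no longer levels off before the sugar is gone.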